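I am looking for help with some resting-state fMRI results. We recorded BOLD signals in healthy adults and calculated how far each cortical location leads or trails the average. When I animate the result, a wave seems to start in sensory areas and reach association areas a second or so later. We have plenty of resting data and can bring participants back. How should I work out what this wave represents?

Your wave most likely arises because cortical regions have different hemodynamic response speeds. These differ by seconds, while arterial arrival differences reach only about half a second, so reading the animation as moving blood probably overstates transport. The literature is divided, however, and you should confirm this yourself.

Start with a reliable map. Use the 0.01–0.1 Hz band, interpolate to 0.2 seconds, and search ±6 seconds for maximum correlation with mean gray matter. Accept peaks over roughly 0.3, provided an autocorrelation-adjusted null supports that threshold.

Most importantly, see whether simultaneous input recreates the wave. Bring people back for a wide-field reversing checkerboard, alternating 6 seconds on with 24 off, and time activated voxels against their mean. Also derive resting networks through spatial then temporal independent component analysis, timing each against its own signal.

Center each map, correlate it with the global one over shared voxels, and test Fisher-transformed correlations across participants. Agreement means the wave needs no traveling source. Since networks carry similar delays, don't count on global signal removal to eliminate it.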